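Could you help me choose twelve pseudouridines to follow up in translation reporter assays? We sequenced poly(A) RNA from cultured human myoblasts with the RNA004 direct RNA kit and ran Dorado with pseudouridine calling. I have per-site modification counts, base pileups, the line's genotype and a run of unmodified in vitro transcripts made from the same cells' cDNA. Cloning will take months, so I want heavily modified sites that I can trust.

Build the shortlist from background-corrected Dorado occupancy, and leave U-to-C mismatch out of the ranking. RNA004 basecalling often reads pseudouridine as U, so a fully modified site may show only a few percent C. Demanding that older signature could discard your best candidates.

Remove genomic variants, then keep positions with at least 20 valid reads, meaning reference-matching reads classified as modified or canonical. Never count C calls as modified, since they may reflect variants or mismapping.

Process the unmodified run with identical model and thresholds. For each site, subtract the control's false-positive rate for the centred reference 9-mer from modified reads divided by valid reads. Rank everything reaching 20%.

Set aside candidates with thin coverage, low-complexity sequence, another putative modification within five bases, or high mismatch with little Dorado signal. Choose your twelve from the top, favouring sites chemically mapped in myoblasts. Only independent support earns high confidence.

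Results differ between labs, and accuracy at partial occupancy is unestablished. Before cloning, check your finalists with matched modified and unmodified oligonucleotides.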